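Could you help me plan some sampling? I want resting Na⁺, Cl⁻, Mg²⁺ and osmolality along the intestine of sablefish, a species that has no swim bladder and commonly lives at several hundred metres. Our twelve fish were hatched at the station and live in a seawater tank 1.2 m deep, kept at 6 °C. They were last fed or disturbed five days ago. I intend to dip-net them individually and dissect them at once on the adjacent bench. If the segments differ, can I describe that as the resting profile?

Yes, and immediate dissection is the right way to get it. Such samples can mislead when a fish has just been dragged up from deep water. The ascent probably forces seawater into the gut, raising anterior Na⁺, Cl⁻ and osmolality and diluting Mg²⁺, which imitates progressive absorption. Those fish need to recover at habitat temperature first. Yours have spent their lives in tanks and will be lifted about a metre, so you need neither a recovery period nor a capture comparison group.

1. Keep the tank aerated at 6 °C and leave the fish quiet. Five days without food or handling is a suitable preparation. Save some tank water for analysis.
2. Prepare labelled tubes and instruments beforehand. Net each fish with as little chasing as possible, since stress can raise plasma osmolality, and record the sampling order.
3. Draw blood promptly, euthanise the fish by your approved procedure, and separate the plasma.
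4. Open the body cavity and tie off the intestinal segments before their contents can mix. Use the same landmarks in every animal.
5. Drain each segment into its own tube and note any food remains. Spin out the solids and cap the fluid against evaporation.
6. Measure the three ions and osmolality, processing all samples identically.
7. Compare each animal's gut fluid osmolality with that of its plasma. At rest, the two should nearly match.
8. Test for an effect of segment, with fish as a random effect, because segments from one animal are not independent. Report segment means with confidence intervals.

You can present any differences you find as the resting profile of fasted, captive-bred sablefish. State the temperature, salinity and fasting time, and mention that the fish lived at surface pressure, since these measurements cannot show whether the chemistry differs at depth.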